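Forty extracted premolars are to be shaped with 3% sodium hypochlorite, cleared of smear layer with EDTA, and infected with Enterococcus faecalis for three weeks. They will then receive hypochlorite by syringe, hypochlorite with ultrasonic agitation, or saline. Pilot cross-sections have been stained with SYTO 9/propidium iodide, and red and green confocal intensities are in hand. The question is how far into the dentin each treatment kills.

First, remove hypochlorite from specimen preparation. Shape under saline, open the tubules with briefly sonicated 17% EDTA, and rinse with ultrapure water.

The reason follows from where red light originates. Hypochlorite degrades collagen, EDTA worsens the erosion, and the porous matrix probably traps dye. With dead-cell signal D, live-cell signal G and matrix signal M:

Measured red fraction = (D + M)/(D + M + G).

Wherever survivors and matrix staining coexist, this exceeds the desired D/(D + G). Damage decreases away from the canal, so M fades just as killing would. Saline causes no such damage and cannot estimate M.

Hypochlorite treatment can bring M back, so expect overstated killing in both active groups. The evidence is mainly qualitative, with no established correction factor. Estimate M by giving uninfected roots each complete treatment and imaging at matching settings, depths and root levels.

Count only bacterial shapes inside tubules, confirming that this rule finds almost no killing in uninfected roots. Outline the dead zone, subtract the lumen, and report survivors alongside that area. If D and M are inseparable, use culture.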